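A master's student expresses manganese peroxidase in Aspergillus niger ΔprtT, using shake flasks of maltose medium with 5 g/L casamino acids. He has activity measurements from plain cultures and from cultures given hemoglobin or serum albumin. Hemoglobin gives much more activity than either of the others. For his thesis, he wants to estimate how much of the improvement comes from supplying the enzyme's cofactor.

Let U be unsupplemented activity. Hemoglobin contributes a protein effect P and a heme effect C, giving roughly H = U + P + C. Subtracting the albumin culture isolates C only if albumin supplies all of P. It tends to supply little, so the remainder gets miscredited to heme.

A more effective heme-free protein gives S = U + P′. Therefore F = (S − U)/(H − U) measures the share of the gain attainable without added heme.

To obtain S, use 5 g/L soy protein and, separately, 7.5 g/L skim milk, from 50 g/L stocks autoclaved for 15 minutes. Run filtered hemoglobin at matching doses, plain medium, and fresh hemin with and without protein. Keep the casamino acids throughout, sample daily for four days, and compare blank-corrected values from the same day.

If F is near or above one, added heme is unnecessary, which can happen even without prtT. He should pursue heme supply only if hemin helps. Laboratories disagree on how often it does, so he should confirm the pattern in his strain.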